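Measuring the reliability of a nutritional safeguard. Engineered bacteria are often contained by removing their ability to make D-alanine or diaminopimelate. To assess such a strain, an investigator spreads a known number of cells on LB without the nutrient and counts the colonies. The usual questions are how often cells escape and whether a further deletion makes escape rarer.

Both answers can be too optimistic on LB, probably because escapees with weak walls burst. Plate the same washed cultures of parent and derivative on protective agar as well, containing final concentrations of 37.5 g/L brain-heart infusion, 10 g/L agar, 100 g/L sucrose and 5 mM magnesium sulfate. Confirm colonies on the selective medium where they arose, and divide by viable cells plated, counted on its supplemented counterpart. D-alanine escape may rise roughly tenfold, though that estimate rests on few strains, and an apparent improvement may disappear. Compare strains within each medium and base containment claims on the highest frequency.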